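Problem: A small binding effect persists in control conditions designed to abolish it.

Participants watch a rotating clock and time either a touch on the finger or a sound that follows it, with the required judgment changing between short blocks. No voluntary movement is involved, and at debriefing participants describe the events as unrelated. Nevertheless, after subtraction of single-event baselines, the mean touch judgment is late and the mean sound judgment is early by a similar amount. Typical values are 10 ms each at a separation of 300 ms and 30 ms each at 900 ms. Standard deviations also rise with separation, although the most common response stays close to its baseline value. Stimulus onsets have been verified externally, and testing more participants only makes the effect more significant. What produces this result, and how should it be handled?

The likeliest cause is that participants occasionally time the wrong event. Doing so on about 3% of trials gives 10 ms shifts at 300 ms and 30 ms at 900 ms, inflating the standard deviation while sparing the mode. More participants cannot remove this bias.

1. Plot untrimmed trial errors at each separation. A small second peak at the other event's time suggests confusion, although intermittent binding can also spare the main peak.
2. Fit each person's reports as a mixture of their two baseline distributions, placed at each event, with one error rate. Compare it by AIC with no shift and with a causal inference model, which allows binding on some trials. Report the rates, and results with and without those best fitted by confusion, planning this exclusion beforehand. Medians provide a simpler check, but also hide intermittent binding.
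3. Reduce confusion with longer blocks, practice after each switch and a reminder of the target on every trial.

Any remaining shift is the control level against which voluntary binding, analysed the same way, should be compared.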